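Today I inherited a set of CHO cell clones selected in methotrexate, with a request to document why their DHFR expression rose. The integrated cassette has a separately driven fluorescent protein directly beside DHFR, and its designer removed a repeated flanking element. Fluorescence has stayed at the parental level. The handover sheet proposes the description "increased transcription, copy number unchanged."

What have we actually counted? At best, the fluorescent gene. Methotrexate favors extra DHFR whether or not its neighbor comes along, and removing a repeat leaves repeat-independent amplification available. I can't sign that description yet.

I need DNA from clones still under selection, and qPCR within the DHFR transgene against a distant, copy-stable locus. With efficiencies near 100%, relative dosage is 2^(−ΔΔCt), taking target minus reference, then clone minus parent. Parental replicates will define "unchanged." I'll sequence the promoters too, and see whether dosage accounts for the expression gain.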